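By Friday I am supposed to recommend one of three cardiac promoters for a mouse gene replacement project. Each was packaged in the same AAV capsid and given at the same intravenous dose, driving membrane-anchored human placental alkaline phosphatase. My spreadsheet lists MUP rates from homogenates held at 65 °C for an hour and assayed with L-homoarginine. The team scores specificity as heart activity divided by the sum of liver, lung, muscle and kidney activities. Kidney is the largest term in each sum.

My choice hinges on what is in that denominator. Mouse kidneys can carry their own phosphatase activity through the heating and the inhibitor, so the largest term probably has little to do with any promoter. A big shared background would make the score mostly reward cardiac strength, while burying real leakage into liver or lung. I could end up recommending the least specific candidate.

Before ranking anything, I will get a full organ set from several vehicle-treated mice and have it measured together with the three groups. I cannot look up a correction, because the evidence is sparse and offers no dependable figure.

Next I will translate rates into enzyme per milligram of protein using placental phosphatase standards. For every promoter and organ, I will compute net activity as mean treated minus mean vehicle, with confidence limits. Subtraction alone will not rescue the score, as leftover kidney noise could still outweigh the other terms or obscure faint expression.

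I will therefore also request whole-tissue and section staining of the fixed organs, with vehicle and known positive specimens. Kidney counts against a candidate only when it is above vehicle and staining or reporter mRNA backs that up. If kidneys are similarly high throughout and unstained, I will remove the term for all three and say why. The score then becomes net heart divided by the sum of net liver, lung and muscle. If that sum is indistinguishable from zero, I will compare the organ values directly.

Should the controls not arrive by Friday, I will offer a provisional ranking without kidney and state that renal expression is unknown.

Lastly, I want qPCR for vector genomes in quiet organs, particularly liver, so that no candidate gets credit for failed delivery. My recommendation will cover this capsid, route and dose only.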